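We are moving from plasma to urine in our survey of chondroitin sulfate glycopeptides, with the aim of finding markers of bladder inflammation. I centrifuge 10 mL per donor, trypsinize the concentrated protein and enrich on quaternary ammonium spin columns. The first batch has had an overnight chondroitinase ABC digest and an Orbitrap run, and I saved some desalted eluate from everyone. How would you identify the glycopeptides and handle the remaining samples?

The standard choice is to search for a hexasaccharide on serine, but that misses any chain the enzyme left longer. Shed and inflammatory cells can release nucleic acids into urine. These follow glycosaminoglycans through anion exchange and inhibit chondroitinase, so octasaccharides may prevail despite the overnight incubation.

Search your first batch using 993.2809 + 379.1115n + 79.9568s Da. Here s is the number of sulfates and n is the number of extra disaccharides, initially zero through four. Include sialylated versions, which are 291.0954 Da heavier, and inspect the matches.

For the saved eluates, remove nucleic acids first. Use benzonase in 50 mM Tris-HCl (pH 8.0), 2 mM MgCl2 and 1 mM CaCl2 for two hours at 37 °C. Heat-inactivate it and clear the fragments by ultrafiltration before introducing the lyase.

I am extrapolating from limited evidence in culture medium, so process a few urines both ways. Add up each remnant's charge states, adducts and sulfate-loss ions. A shift toward hexasaccharides with benzonase indicates inhibition, which could otherwise masquerade as a difference between donors.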